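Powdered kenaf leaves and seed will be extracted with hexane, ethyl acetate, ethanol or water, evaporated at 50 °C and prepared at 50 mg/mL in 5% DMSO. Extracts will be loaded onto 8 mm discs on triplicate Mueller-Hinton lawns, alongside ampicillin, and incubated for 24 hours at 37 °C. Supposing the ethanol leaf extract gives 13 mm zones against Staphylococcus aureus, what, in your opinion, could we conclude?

Let's draw the zone first. A 13 mm diameter around an 8 mm disc gives us 2.5 mm of clearing on each side. What besides kenaf could produce that?

We might suspect the DMSO, which can inhibit bacteria at high concentrations. But we start at only 5%, so a load of roughly 20 to 50 µL holds 1 to 2.5 µL of DMSO, which is diluted further as it enters the agar. To clear that ring, it would have to remain at around 10% or more, above its starting concentration. A vehicle disc would document this, and we would expect growth right to its edge. Leftover ethanol is similarly unconvincing after evaporation and redissolving.

So we can conclude that the ethanol leaf extract contains diffusible material that inhibits this S. aureus strain in vitro, giving a modest zone at the loading tested. Because zone size depends on dose and diffusion as well as activity, we can't convert it into potency relative to ampicillin, and it doesn't tell us whether the cells were killed. We would report the mass per disc, then measure an MIC by broth dilution and subculture to test for killing.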